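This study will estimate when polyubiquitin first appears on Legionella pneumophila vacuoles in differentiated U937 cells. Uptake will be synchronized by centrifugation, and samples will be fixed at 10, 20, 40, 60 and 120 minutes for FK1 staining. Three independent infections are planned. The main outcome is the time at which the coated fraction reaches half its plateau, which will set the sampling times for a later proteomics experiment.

Before any time point is scored, we will establish that coated vacuoles are visible in our own cells. Intact U937 staining usually works, but experience varies between laboratories, and one has described bright cytosol concealing the coat, without showing data. Simply counting rings under those conditions would record coated vacuoles as bare and could distort the arrival time.

1. We will infect cells for 2 hours with wild-type bacteria or the translocation-defective dotA mutant. Starting from a recipe that works in mouse macrophages, we will fix for 15 minutes in 3.7% formaldehyde and permeabilize with 0.1% Triton X-100 before staining. One extra coverslip will receive secondary antibody alone.

2. All images will share one set of unsaturated acquisition settings. Intact cells will be accepted if wild-type rings are distinct and dotA staining is close to zero.

3. Any failure will be resolved before scoring. Strong fluorescence without FK1 will prompt changes to blocking or imaging. Missing rings in a dim cytosol will prompt checks of the antibody, permeabilization and infection.

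4. If FK1-dependent background obscures the wild-type control, we will try staining vacuoles isolated from a postnuclear supernatant, processing both strains identically. This is a fallback because it adds handling and may lose fragile vacuoles. It must meet the same acceptance criterion.

5. One accepted preparation, preferably intact cells, will be used throughout the series. We will score at least 100 vacuoles per strain, time and replicate, and divide the number coated by the number examined.

6. For each replicate that reaches a plateau, we will interpolate between the two times that bracket half the plateau value.

If neither preparation distinguishes the controls, recruitment will be reported as not assessable. Otherwise, the mean half-plateau time will set the proteomics schedule.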